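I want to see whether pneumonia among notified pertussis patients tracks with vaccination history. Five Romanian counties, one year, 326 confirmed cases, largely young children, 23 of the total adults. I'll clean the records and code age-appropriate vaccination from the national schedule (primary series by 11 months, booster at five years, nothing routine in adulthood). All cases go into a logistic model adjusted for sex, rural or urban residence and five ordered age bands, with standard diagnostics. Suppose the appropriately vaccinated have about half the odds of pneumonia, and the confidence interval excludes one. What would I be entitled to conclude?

Your adults are awkward to code, since they have no routine dose and their childhood records may be missing. But they are 23 of 326, or 7%, and at a rough pneumonia rate of 10 to 20% they would supply two to five events, against dozens among the children. Age adjustment absorbs much of their different baseline risk, and if they share one band and one vaccination code, they contribute almost nothing to the vaccination contrast. They are very unlikely to manufacture a halving, as a refit without them should confirm.

Age within infancy could matter more, because doses accumulate over the same months that pneumonia risk falls. Still, explaining the whole result would take something like a threefold risk factor present in 70% of one group and 10% of the other, within age bands. That is a large imbalance, especially when vaccination is already defined relative to age. Do state how you code infants too young for a dose.

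You could conclude that, among notified cases in these counties, age-appropriate vaccination is associated with about half the adjusted odds of pneumonia. That is consistent with vaccination making pertussis milder, mainly in children. It does not by itself prove causation or measure protection against infection.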